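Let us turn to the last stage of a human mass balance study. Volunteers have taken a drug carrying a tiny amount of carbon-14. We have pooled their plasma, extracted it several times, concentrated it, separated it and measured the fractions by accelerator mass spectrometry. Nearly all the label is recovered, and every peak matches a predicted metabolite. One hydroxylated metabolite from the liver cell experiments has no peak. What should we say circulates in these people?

So far, we know only what was in the vial after preparation. Some hydroxylated metabolites, particularly N-hydroxymethyl compounds, can fall apart on the bench to give the N-desmethyl metabolite. You expected that product anyway, and it still carries the label, so neither the chromatogram nor the recovery warns you. Identifying peaks in the same extract will not warn you either.

So keep some plasma frozen before you pool. Thaw samples from across the time course, give them a single cold protein precipitation, leave out the evaporation, and go straight to high-resolution LC-MS. Run your processed extract next to them. Hunt for every candidate, including masses 15.995 Da above and 14.016 Da below parent, and confirm them by retention and fragments. Then compare signals relative to parent.

A metabolite seen only in fresh plasma circulates, in an amount you do not yet know, and its product's peak may represent both compounds. This lesson rests on a single drug, so test yours by spiking blank plasma and preparing it both ways. Look at fresh plasma before you sign off the list.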